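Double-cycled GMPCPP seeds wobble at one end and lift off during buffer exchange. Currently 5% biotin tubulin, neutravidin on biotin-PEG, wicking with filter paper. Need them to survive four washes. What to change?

Seeds that wobble at one end are usually held at a single point, so I'd increase the attachment sites first. Five percent biotin tubulin is often enough on a good surface, but going to 15 to 20% is an easy fix. Check whether your figure means the fraction of biotinylated stock or actual labeled dimers, since a partly labeled stock gives less than you think.

The other likely cause is sparse or aged biotin on the glass. Use fresh coverslips with around 5 to 10% biotin-PEG, incubate with 0.1 to 0.5 mg/mL neutravidin for five minutes, and wash it out with at least five chamber volumes, since free neutravidin coats the seeds and competes with the surface. Likewise, pellet the seeds and resuspend them in warm BRB80 to remove free biotin tubulin. Let them bind for five to ten minutes before the first wash.

Wicking can then pull off anything marginal, because dry filter paper gives a sudden surge. Use a narrow pointed strip, keep a drop at the inlet, and aim for one chamber volume over five to ten seconds. Never let air through, as a passing meniscus strips seeds. Keep all the washes at room temperature or warmer, since GMPCPP seeds depolymerize in the cold.

To find the weak link quickly, try your current seeds and the higher biotin batch in adjacent lanes, counting one field before and after each of four washes. If only the new seeds lie flat, it was the labeling. If both pivot before any flow, replace the neutravidin and remake the surface with fresh PEG reagent, which hydrolyzes if it gets damp. If they lie still but leave during exchange, slow the flow, with a syringe pump if necessary.

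As a fallback, use silanized glass with adsorbed anti-biotin antibody, blocked with 1% Pluronic F-127. Either way, do one trial wash before choosing your field, so the loose seeds have already gone.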